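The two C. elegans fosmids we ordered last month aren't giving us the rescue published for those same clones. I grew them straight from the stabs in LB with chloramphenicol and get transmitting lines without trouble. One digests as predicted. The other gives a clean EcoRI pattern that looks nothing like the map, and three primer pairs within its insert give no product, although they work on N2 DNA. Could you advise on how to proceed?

The second fosmid is almost certainly the wrong clone, since a clean but unrelated digest and three missing amplicons fit a mix-up better than a deletion. The first may be fine. If the two overlap and the published rescue used them together, replace the second and co-inject them, because a gene with distant regulatory sequence can need both. Otherwise, the first needs separate troubleshooting.

1. Restreak both stabs on 12.5 µg/ml chloramphenicol and test six to eight colonies each by PCR for your gene, in case the stocks are mixed.

2. End-sequence both existing preps with vector primers and compare the coordinates with WormBase. If the second is wrong and no colony is positive, send the supplier the result, request a replacement and order an overlapping clone too.

3. Send the first for whole-plasmid sequencing, because a digest misses small lesions. For fresh preps from EPI300, induce copy number only in the final culture to limit rearrangements.

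4. If its sequence is right, match the published allele, temperature and injection mix. Otherwise, start with 10 to 20 ng/µl fosmid, plus marker and carrier to 100 ng/µl. Try 1 to 5 ng/µl if the gene could be dosage sensitive. Score at least three lines, checking for the fosmid backbone by PCR, since transmission only proves the marker is there.

If the gene acts in the germline or maternally, suspect silencing and use complex arrays with digested genomic carrier, or a single-copy insertion. Should rescue still fail, confirm your mutant strain's genotype.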